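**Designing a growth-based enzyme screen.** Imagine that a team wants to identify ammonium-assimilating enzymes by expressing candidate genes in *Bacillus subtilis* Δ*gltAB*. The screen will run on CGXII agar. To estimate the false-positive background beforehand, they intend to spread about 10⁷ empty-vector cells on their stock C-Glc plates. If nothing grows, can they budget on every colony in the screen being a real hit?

The two media differ greatly in nitrogen content. C-Glc has 25 mM ammonium sulphate and yields no suppressors from this many *gltAB* cells. CGXII has 134 mM ammonium sulphate plus 74 mM urea, and on it the host produces colonies by derepressing its own aspartase. A clean C-Glc control therefore conceals the screen's false positives. The team should spread about 10⁷ washed empty-vector cells on CGXII, count colonies through eight days at 37°C, and use that background to budget for retesting hits in a fresh host.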